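Read hastily, a failure of lipid to pass between cells across a porous membrane means that the cells must touch. Yet unfiltered fluid from the donors can deliver it. The membrane possibly stops the larger packages.

In sputum RNA preparation, a column meant to remove DNA can leave bacterial DNA behind, probably because it stays sealed within tough cells. Breaking them first with beads lets the cleanup work. In each case, an obstruction seems to keep two partners from meeting.

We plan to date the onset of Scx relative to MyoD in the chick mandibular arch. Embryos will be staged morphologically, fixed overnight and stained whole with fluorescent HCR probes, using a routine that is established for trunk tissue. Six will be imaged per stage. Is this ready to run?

This routine also needs partners to meet, inside dense material for which it wasn't validated, and a missed meeting looks like absence. Probes may fail to reach scarce RNA in the arch, delaying the weaker gene's apparent start. Mouse jaw whole mounts miss early Scx, probably this way, despite extra probe and signal elsewhere. In chick, that remains a suspicion.

Add a comparison before running it. Freeze stage-matched heads unfixed, cut serial 12–20 µm sections, fix them on the slide, and probe both genes beside no-probe controls. Include stages that look negative whole. If whole mounts are missing expression, sections should reveal it earlier. Base the onset calls on those sections.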